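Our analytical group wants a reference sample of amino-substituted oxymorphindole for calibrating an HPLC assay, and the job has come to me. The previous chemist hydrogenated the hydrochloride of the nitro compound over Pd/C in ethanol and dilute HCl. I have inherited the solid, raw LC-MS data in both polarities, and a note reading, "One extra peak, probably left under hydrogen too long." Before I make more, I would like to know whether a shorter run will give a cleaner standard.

The note is a guess, and I should identify the peak before adjusting the time. This is an electron-rich phenolic morphinan, and both its salt and the acid put chloride in the flask. Such a hydrogenation can yield an amine bearing one chlorine, however unlikely that seems with a catalyst often used for dechlorination. If that happened, shortening the run would leave the source in place. The precedent covers only one related compound, with no established extent or mechanism, so my data must decide.

1. I will open the positive-ion file. In the negative-ion file, ordinary product carrying a chloride adduct could pass for chlorinated material.

2. I will locate the target at 390.18 and add 33.96 for exchanging hydrogen for chlorine, which gives 424.14.

3. I will overlay 424.14 and 426.14. If they rise and fall together, with the heavier ion about a third as strong, I have evidence for one chlorine. I would normally expect their retention time to differ from the target's.

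4. I will test the alternatives as well. Over-reduction gives 392.20, hydroxylamine gives 406.18, and unreacted nitro compound gives 420.16. I will match the extra UV peak to its ions and use its area as a rough measure of the amount.

5. If it is chlorinated, I will collect it and integrate its proton spectrum around 6.6–6.7 ppm. A singlet worth one proton instead of two would support substitution at C-1 or C-2 of the phenol ring. Shape alone will not do, because the parent signals may coincide.

6. I will purify the existing solid before anyone uses it for calibration or coupling.

7. I will convert the remaining precursor to its free base, hydrogenate it with acetic acid instead of HCl, and recheck the crude. I will shorten the run if the data actually show over-reduction.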